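Dear colleague,

Anyone reading a citrus stem test in a hurry might discard a resistant plant. Shoots grafted onto roots with greening disease can contain bacterial DNA while their leaves stay negative and their wood transmits nothing. Probably the roots keep sending bacteria upward, and PCR counts the dead along with the living.

An enzyme engineer can be fooled into keeping a useless gene. When genes sit in separate liposomes, each supposedly copied only if its enzyme supplies a nucleotide, inactive ones multiply beside active neighbours. The nucleotide probably crosses the membranes. In each case, something that arrived from elsewhere is taken as evidence about the thing under test.

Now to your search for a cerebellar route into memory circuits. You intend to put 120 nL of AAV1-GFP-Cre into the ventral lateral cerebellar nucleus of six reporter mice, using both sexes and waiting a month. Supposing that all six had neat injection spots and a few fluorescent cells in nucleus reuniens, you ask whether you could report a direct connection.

Those cells would resemble the positive stem or the copied gene: the signal is real, but its supplier is unidentified. Very little Cre switches the reporter fully on, so a minor unintended source could give you convincing cells and a pathway that doesn't exist.

There is such a source here. Parabrachial neurons surround the superior cerebellar peduncle and can be infected despite a neat spot, probably by fluid running along that tract. They then label their own targets, including reuniens and amygdala. Six matching brains could mean six matching leaks.

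I would call the connection unresolved, since possible leakage doesn't disprove it either. Move your injections dorsally and reduce them. Examine the whole ipsilateral parabrachial nucleus for nuclei as bright as the core, exclude substantial infection, and see whether reuniens counts vary with trace infection in the remainder. Before claiming the projection, trace retrogradely from reuniens and look for lateral nucleus somata.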